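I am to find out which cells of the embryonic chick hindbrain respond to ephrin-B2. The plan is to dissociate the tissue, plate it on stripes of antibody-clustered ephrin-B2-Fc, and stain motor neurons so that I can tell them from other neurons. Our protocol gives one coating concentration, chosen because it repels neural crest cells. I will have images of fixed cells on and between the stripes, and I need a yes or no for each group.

A coating that repels crest cells need not be enough for my neurons. In embryonic mouse forebrain cultures, EphB1-Fc stripes that repel presumptive interneurons leave striatal neurons evenly spread, yet those neurons gather on a heavier coating.

So I'll begin with a dose series, running our usual coating beside higher ones and raising ligand and clustering antibody together. Each gets an Fc-only control with matching molarity and antibody. I'll count the two groups separately, since opposite responses can cancel, and correct for stripe area.

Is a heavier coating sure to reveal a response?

No. Fivefold more works for EphB1-Fc in those mouse cells, but that isn't established for chick cells or this ligand, so I have to check.

If a preference emerges only higher up and the controls stay even, I'll use that coating. If the controls shift too, I'll suspect an artefact. For a group that stays even throughout, I'll write "no preference at these doses" and compare a downstream signal on and off the stripes before answering no.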